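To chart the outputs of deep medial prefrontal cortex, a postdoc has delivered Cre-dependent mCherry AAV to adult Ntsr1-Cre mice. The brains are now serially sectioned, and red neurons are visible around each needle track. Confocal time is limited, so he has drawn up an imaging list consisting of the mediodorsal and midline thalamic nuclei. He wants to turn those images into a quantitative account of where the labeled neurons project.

Counterstain the layers before choosing what to image. The reason follows from how the label gets there.

A region's labeled axon length equals the number of labeled cells multiplied by the average length each sends there. Both terms depend on which cells express Cre locally, and motor cortex does not predict that for prefrontal cortex.

Prefrontal results vary between labs. GN220 can yield relatively few layer 5a cells, none in layer 6, and dense accumbens axons. A line listed as GN209 can yield mainly layer 6 corticothalamic cells with scattered layer 5 cells. The founder's role is untested, so confirm the line and still inspect the tissue.

Cells between the calbindin and Ctip2 bands are in layer 5a, whereas cells in the FoxP2 band are in layer 6. Since either is possible, immunostain mCherry and add the nucleus accumbens to the imaging list. Calculate density as axon length divided by imaged volume. Cell number cancels in a ratio between targets within one animal, but very few cells may give no thalamic axons, so count them before interpreting a zero.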